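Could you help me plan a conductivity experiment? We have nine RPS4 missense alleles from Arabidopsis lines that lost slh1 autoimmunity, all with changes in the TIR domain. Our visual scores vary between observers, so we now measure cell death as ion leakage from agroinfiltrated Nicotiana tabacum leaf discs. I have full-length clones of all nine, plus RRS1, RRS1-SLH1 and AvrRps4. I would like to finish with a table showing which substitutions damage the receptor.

Make a second set of clones first, because each substitution also needs testing in the isolated TIR fragment. An overexpressed receptor pair can kill cells despite a TIR defect, and even a precise meter will then report a working receptor.

1. Put each change into RPS4 residues 1–250 with a C-terminal GFP tag. The wild-type fragment triggers death by itself.

2. Infiltrate these without partner or effector. Give every leaf a wild-type fragment patch and a GFP patch, and include a known neutral variant if you have one. Follow leakage from equal numbers of rinsed discs, and inspect spare patches at about three days.

3. Measure each full-length mutant with RRS1-SLH1, and separately with RRS1 plus AvrRps4, against wild-type RPS4. Leave wild-type RRS1 out of the first mixture, since it suppresses autoactivity.

4. Harvest both formats for immunoblots before collapse. Low leakage with little protein cannot establish a signaling defect.

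5. Enter an allele as impaired if it accumulates normally and reproducibly reduces leakage in either format. Failure in both is the strongest evidence. If only the fragment fails, write "TIR signaling defect, undetected in the full-length transient assay." Reserve "candidate passenger" for alleles active in both.

6. Check discordant alleles and candidate passengers in Arabidopsis. Since slh1 is recessive, cross each line to an rrs1 knockout and to an rrs1 rps4 double knockout. Stunted, defense-expressing progeny from the first cross and healthy progeny from the second show that the RPS4 mutation causes suppression.

Without the fragments you might miss something like a third of the impaired alleles, although that estimate rests on little evidence. The fragment might also flag changes that the plant tolerates, which is why the neutral control and crosses are worth the effort.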